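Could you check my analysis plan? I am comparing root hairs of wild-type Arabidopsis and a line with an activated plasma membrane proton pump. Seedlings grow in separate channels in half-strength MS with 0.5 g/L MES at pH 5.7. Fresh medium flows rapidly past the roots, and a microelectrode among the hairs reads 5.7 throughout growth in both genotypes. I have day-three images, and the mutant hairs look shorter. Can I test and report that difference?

Yes, the ordinary comparison is appropriate. Short hairs in an activated pump line can mislead when roots sit on weakly buffered agar or in still liquid. Exported protons accumulate there, and the falling pH shortens the hairs. That situation calls for a parallel set with 10 mM MES. Your medium is continually replaced, however, and the pH among the hairs stays at 5.7 in both genotypes. Medium acidification therefore does not explain your difference, and you can use the images you have.

1. Code the files so that whoever measures them does not know the genotype.
2. Choose the same region of mature hairs on every root, and trace each hair that is in focus from base to tip.
3. Collect several hundred lengths per genotype and calculate a mean for each seedling.
4. Compare the seedling means, including run as a block if you had several runs.

Report mutant minus wild-type length with its confidence interval, along with the flow conditions and measured pH. If the interval lies below zero, conclude that the line makes shorter hairs under these conditions.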